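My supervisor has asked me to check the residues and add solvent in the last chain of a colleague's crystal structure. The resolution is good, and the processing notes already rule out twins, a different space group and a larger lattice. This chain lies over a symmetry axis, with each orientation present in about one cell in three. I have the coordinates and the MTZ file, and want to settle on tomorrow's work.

The natural first move is to drop the contour and start fitting. That would bring up the other orientation equally, though, and I could not tell whose water was whose.

I need a scratch cell, three times as long, holding one orientation, then the other, then an empty site. I will choose the direction by clashes and make sure the symmetry operators still work. The faint chain goes in once and the rest three times, everything fully occupied. REINDEX triples the matching index.

Reindexing alone leaves the observed density overlapped. The separation comes from extending my colleague's free-R flags over all the reflections nobody measured, which prompts REFMAC5 to use calculated values for them in the map.

I can then build at about 1.5σ, recopying the ordered chains every round and using NCS restraints to keep them alike. With two-thirds of the terms echoing my model, I should trust chemistry and rotamers over appearances.

For deposition I will return to the small cell, discard the extra copies, put this chain and its solvent at 0.33, and refine once against the untouched MTZ. The method has a short track record, so I will check R-free and leftover peaks there.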